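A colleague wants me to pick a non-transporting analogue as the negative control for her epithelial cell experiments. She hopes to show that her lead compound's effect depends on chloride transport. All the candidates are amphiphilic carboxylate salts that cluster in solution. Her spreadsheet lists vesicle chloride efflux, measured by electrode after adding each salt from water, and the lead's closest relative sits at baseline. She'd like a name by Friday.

Her argument depends on the control being unable to transport, and this spreadsheet can't establish that. Salts that self-associate may be silent from plain water and active from DMSO. If I pick one of those, it might carry chloride in her cells too.

So the close relative gets retested first, from 5 mM in neat DMSO, straight into stirred vesicles, with the lead alongside. For 5 mL of 1 mM lipid, 100 µL gives 10 mol%. I'll then increase the volume until matched DMSO blanks begin to leak, because a weak carrier could hide at the starting dose. Clear efflux above the blank rules it out as a control.

I can't assume DMSO will change the answer. Reports are mixed, and mostly aqueous stocks can match it in pH-gradient assays, for reasons nobody has established. I'll compare DMSO, water and 95:5 water/ethanol on the electrode with a single dose and vesicle batch, and include her cell-dosing formulation. If the analogue stays at baseline throughout, I'll recommend it, specifying the stock solvents, concentrations and highest dose tested.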